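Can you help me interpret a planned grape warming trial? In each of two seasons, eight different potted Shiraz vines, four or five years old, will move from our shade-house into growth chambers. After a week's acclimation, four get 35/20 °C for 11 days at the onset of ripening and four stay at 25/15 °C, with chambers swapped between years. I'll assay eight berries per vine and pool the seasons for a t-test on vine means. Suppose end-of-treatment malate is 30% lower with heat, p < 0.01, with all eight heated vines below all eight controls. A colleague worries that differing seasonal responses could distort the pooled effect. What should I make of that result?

Pooling could mislead if one season supplied the whole effect, or if the seasons responded in opposite directions. Your result would rule out both. If every heated vine lies below every control, then heat gave lower malate within each season, with no overlap in either. Each year also contributes four vines to each treatment, so a difference in seasonal baseline cannot bias the comparison and would mainly add scatter to the t-test. The reduction might be somewhat larger in one year, but that would simply make 30% the average of two effects in the same direction.

The chamber swap means that the effect appeared whichever chamber was heated, and vine means avoid counting berries as independent replicates. The direction also makes physiological sense, since warmth speeds the respiration of malate once ripening begins.

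You could conclude that 11 days at 35/20 °C lowered berry malate in these Shiraz vines by about 30% relative to 25/15 °C, with a reduction in both seasons. Report the pooled result as planned.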